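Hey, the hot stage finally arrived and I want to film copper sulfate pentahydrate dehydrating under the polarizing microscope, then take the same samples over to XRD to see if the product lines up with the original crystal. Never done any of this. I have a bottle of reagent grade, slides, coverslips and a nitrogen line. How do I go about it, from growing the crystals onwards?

Start by growing thin crystals on coverslips, so you can move them without disturbing their orientation. Dissolve 3.5 g in 10 mL of warm distilled water, filter, and let small drops evaporate under a loose cover. Choose isolated clear plates about 1 mm across, plus some much smaller, thinner ones, and blot them dry. Wear gloves and eye protection, and collect the copper waste.

Before heating, mark each coverslip, photograph it and measure the crystal's orientation by XRD. An ordinary scan only sees planes parallel to the glass, so use pole figures or an area detector with sample rotation.

Heat uncovered under gentle nitrogen, around 50 mL/min, at 1 to 2 °C/min. Take a frame every five seconds with fixed exposure and slightly uncrossed polars, adding light from above as the product turns opaque. Expect trihydrate at roughly 40 to 70 °C and monohydrate around 90 to 120 °C. Use a spare crystal to find the onset, then hold the others there, stopping some halfway so surviving parent provides an internal reference.

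Cool under nitrogen, cover with Kapton film to slow rehydration, and remeasure promptly with the mark aligned. Product spots or arcs consistently related to the parent show alignment, while uniform rings mean random orientation. If you get rings, try slower dehydration in still air, which can give better ordered product. Crush a duplicate to confirm the phase.

Compare your thinnest measurable crystals before ruling out alignment. In gypsum, micrometre grains keep their orientation while millimetre crystals largely lose it beneath an aligned surface, probably because trapped water dissolves and reprecipitates the interior. Copper sulfate may behave differently.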